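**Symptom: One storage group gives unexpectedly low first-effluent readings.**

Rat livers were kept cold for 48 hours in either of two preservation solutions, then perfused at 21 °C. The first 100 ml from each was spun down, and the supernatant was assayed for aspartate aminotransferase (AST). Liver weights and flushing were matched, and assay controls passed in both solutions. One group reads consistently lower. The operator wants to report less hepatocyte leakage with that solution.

Livers badly damaged by cold storage shed most of their intact hepatocytes later in perfusion. The hepatocyte share of cells in a first effluent can therefore rank injury backwards, and such counts should come from perfusate accumulated over the whole recirculation.

Here, however, the measurement is dissolved AST. The enzyme escapes from damaged cells whether or not they detach or remain whole, so late shedding gives no reason to distrust it. Compare AST between the groups as usual, and report less early leakage for the solution with the lower values.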